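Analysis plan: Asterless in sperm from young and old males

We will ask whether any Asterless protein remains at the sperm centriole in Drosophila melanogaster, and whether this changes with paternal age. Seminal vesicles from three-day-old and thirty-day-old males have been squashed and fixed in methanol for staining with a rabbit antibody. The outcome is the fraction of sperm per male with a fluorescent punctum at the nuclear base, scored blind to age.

Only slides developed with an anti-rabbit VHH nanobody will be scored. Goat and donkey IgG secondaries usually produce such a punctum unaided, which could make both age groups falsely positive. Because few nanobodies have been evaluated here, every batch will include identically processed and imaged mature sperm of each age without primary. Puncta on those slides will disqualify the batch. Immature germ cells will not count as controls, as they can miss this binding. The primary is itself IgG, so claiming retention will also require blank nonimmune rabbit IgG slides and agreement with fluorescently tagged Asterless.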